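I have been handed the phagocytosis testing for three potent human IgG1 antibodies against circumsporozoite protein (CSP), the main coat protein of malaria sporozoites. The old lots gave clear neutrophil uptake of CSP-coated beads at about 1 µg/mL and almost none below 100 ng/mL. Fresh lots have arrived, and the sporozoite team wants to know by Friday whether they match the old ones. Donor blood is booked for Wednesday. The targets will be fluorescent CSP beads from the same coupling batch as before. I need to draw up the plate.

The usual approach is to reuse the established range, and its flaw is that a range found on beads may not suit another target. With live sporozoites, potent CSP antibodies can drive strong uptake at a few ng/mL, well below where the bead signal disappears. Dense native CSP may be the reason, though that is unproven. For parasites I would therefore center the series on low ng/mL doses, which would also reduce the risk of confusing uptake with direct killing.

Does that apply on Wednesday? The sporozoite team wants the answer, but my targets are beads from the same batch. The antigen is displayed as before, and a bead cannot be killed. The old curves are the right guide, and moving down would fill most of my wells with background.

I will run threefold dilutions from 10 µg/mL to about 14 ng/mL, with old and new lots side by side. I will keep the same washes, use one donor's neutrophils, include no-antibody wells, and compare the curves as usual.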